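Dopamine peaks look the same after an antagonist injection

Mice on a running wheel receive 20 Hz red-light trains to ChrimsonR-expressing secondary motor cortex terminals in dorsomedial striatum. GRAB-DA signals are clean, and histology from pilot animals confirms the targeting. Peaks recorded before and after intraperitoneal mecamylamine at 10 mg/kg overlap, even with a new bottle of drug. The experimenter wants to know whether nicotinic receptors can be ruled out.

They cannot, because systemic dosing that suppresses sensory-evoked dopamine can spare optogenetically evoked release. Change the route, since peripheral effects limit higher doses. Record a baseline through an optofluid cannula, infuse 2 µg/µL mecamylamine through it at 0.06 µL/min, and record again after about 10 minutes. Compare 100 × post-infusion peak / baseline peak with saline sessions in the same mice. Expect to lose a bit over half. Specificity at this concentration is unproven, so check that evoked acetylcholine is preserved.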